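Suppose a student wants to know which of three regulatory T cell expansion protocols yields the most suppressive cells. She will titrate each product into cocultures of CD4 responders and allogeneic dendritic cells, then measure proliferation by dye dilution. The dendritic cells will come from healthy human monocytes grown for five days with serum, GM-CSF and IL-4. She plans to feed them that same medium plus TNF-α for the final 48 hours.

**1. Which step matters most in preparing the stimulators?**

She should take IL-4 away when maturation begins. On day five she collects the cells, washes them well in RPMI, and replates them for 48 hours in fresh RPMI containing 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. The first five days still require IL-4.

**2. How would her original feed affect the suppression assay?**

IL-4 impairs maturation driven by TNF-α. Kept at 25 ng/mL, it removes about a third of allogeneic CD4 activation. Percent suppression is 100 × (1 − proliferation with regulatory cells ÷ proliferation without them), so all three products would be judged against an already weakened response, with less room to distinguish them.

**3. Would good CD83 staining justify keeping the original feed?**

It would not. Continued IL-4 cuts surface CCR7 by half or more, while CD83 drops much less and can conceal the poor maturation. She should stain for both and compare all three products against the same batch of stimulators, matured in GM-CSF and TNF-α only.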